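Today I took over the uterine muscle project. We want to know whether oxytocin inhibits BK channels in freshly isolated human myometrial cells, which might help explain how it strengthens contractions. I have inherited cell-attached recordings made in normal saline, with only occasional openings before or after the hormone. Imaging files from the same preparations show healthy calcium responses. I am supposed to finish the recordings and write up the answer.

BK activity reflects cytosolic calcium as well as any inhibitory signal. Oxytocin could be pushing these channels both ways at once, and with so few openings I could hardly see a decrease anyway. I cannot call the old records negative.

My first instinct is to chelate calcium, but that would quiet the patches further. It might also disable the pathway, if something like cytosolic phospholipase A2 is involved.

Instead, I will raise calcium before oxytocin can. I will leave 1.8 mM CaCl2 in the bath, apply 1 µM ionomycin, and wait until consecutive stretches of recording agree. Then I will add oxytocin without withdrawing ionomycin, allowing roughly five minutes per period. Using NPo, the time-averaged number of open channels, my estimate of inhibition is 1 − NPo(oxytocin plus ionomycin)/NPo(ionomycin).

The approach rests on limited vascular work, so I need imaging to confirm that oxytocin adds no more calcium. I will also run vehicle controls for rundown and watch opening amplitudes for voltage drift. Even a clear result will not tell me how large the effect is during labor.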